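Dear student,

A blocker often disturbs something next to its target, and whatever that neighbour was doing gets entered under the target's name.

Clotting researchers use the peptide GsMTx-4 to block force-sensitive channels in platelets. It also inhibits an ATP receptor that helps clots grow, so a simple comparison with untreated blood can exaggerate the importance of force sensing.

Cell biologists remove zinc with the chelator TPEN, which takes copper too. Adding zinc back prevents both kinds of capture, so even a successful rescue can leave zinc holding copper's credit. In each case, sensitivity to the drug is mistaken for identity.

Now to your proposal.

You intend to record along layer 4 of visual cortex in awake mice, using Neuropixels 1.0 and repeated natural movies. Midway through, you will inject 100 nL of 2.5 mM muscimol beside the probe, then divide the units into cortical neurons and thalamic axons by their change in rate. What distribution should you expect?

Here too, one drug must distinguish closely linked things. Cortical neurons correspond to the force channels or zinc, and thalamic axons to the ATP receptor or copper. The link is less certain in your case: lost feedback to the thalamus or receptors on the terminals might be responsible. If it operates, you will find few unchanged units, and overcount cortical ones.

Be prepared for two suppressed groups, with axons keeping roughly a fifth of their firing and local cells about a fiftieth. Results differ between labs, so check this in your first sessions. The useful sign is continued firing amid nearly silent neighbours. Pair it with the averaged multichannel waveform, where an axon shows a second peak lasting over 1 ms across more than 10 channels. Finish by putting 100 nL of 100 µM tetrodotoxin into the visual thalamus, and see whether those last spikes disappear.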